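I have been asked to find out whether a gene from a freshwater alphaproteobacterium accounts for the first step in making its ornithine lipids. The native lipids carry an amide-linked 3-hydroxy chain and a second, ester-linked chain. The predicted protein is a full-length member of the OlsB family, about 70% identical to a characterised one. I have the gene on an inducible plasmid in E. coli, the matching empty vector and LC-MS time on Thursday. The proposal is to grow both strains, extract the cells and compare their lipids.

Can I trust living cells to show this activity? I would doubt it for a GH3-like adenylating enzyme. Those use ATP to activate free fatty acid, and an active one can leave nothing detectable in E. coli, possibly because free acid is scarce. I would then start with lysate, ATP, magnesium, ornithine and detergent-dispersed acids, both plain and hydroxylated.

But this protein is an OlsB. It takes its chain from acyl-ACP, and growing E. coli continually makes 3-hydroxyacyl-ACP during fatty acid synthesis. The donor is already there, so I will go ahead as proposed.

1. I will grow three independent cultures of each strain to mid-log phase, induce them identically and harvest a few hours later.
2. I will save a little of each for a protein gel to check expression.
3. I will extract equal amounts of washed cells by the Bligh–Dyer procedure, dry the organic phases and redissolve them for LC-MS. An extraction blank will go alongside.
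4. I will search for singly acylated ornithine, since OlsB adds only the first chain. The neutral mass is the fatty acid plus ornithine minus 18.011, which puts the 3-hydroxypalmitoyl product at 387.322 for [M+H]⁺ or 385.307 for [M−H]⁻. I will include neighbouring chain lengths, along with diacylated forms in case host enzymes add a second chain.
5. I will fragment any promising peaks to check that they contain ornithine.

A product that appears in the expression cultures and is missing from the vector controls will support the assignment. If none appears, I will look first at protein solubility and induction conditions. If the native bacterium can be manipulated, deleting the gene will test whether it does the same job there. For Thursday, I only need to start the cultures.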